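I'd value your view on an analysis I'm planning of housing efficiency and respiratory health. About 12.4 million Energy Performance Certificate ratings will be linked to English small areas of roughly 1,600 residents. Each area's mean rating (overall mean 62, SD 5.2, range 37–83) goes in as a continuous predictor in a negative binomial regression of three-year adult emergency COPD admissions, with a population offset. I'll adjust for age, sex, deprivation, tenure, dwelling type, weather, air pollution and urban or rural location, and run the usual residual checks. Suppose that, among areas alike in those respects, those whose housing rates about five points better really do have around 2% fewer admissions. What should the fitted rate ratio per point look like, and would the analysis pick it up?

Two percent over five points is 0.98 to the power of one fifth, or 0.996 per point. Could the mean or the straight line mislead? Each mean rests on nearly 400 certificates, most areas fall between 52 and 72, and your question concerns area averages anyway. Across that span, plausible curvature would barely change the average slope, and your residual checks would show a strong bend.

For power, take about 33,000 areas, roughly ten admissions each and three points of rating spread after adjustment. That gives a standard error of roughly 0.001 against a slope of −0.004. So expect about 0.996 per point (roughly 0.994–0.998), and you should very likely detect it.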